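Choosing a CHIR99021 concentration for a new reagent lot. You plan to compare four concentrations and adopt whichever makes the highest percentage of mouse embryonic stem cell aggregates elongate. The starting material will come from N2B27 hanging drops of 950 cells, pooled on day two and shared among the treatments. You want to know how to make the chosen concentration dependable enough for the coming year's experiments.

Fix the starting material first. Unlike drops containing serum and LIF, these will each produce several aggregates of different sizes. Size affects elongation, so your percentages would reflect each group's size mixture as well as its dose.

Use non-adherent, round-bottomed 96-well plates, seeding about 300 cells per well in N2B27. Each well gives one aggregate. Check diameters before dosing, because wells are not proven more uniform than comparably seeded drops. Keep the aggregates separate, treat from 48 to 72 hours, and choose the concentration from groups with similar starting sizes.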